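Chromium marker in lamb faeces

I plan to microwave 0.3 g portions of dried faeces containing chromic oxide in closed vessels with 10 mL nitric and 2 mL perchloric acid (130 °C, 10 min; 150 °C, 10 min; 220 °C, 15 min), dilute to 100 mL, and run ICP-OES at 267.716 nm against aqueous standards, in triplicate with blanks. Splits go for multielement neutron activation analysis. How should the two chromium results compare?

The two methods respond to different pools of chromium. Neutron activation counts the 320 keV gamma ray of chromium-51 formed in the intact solid, whatever its chemical form. ICP-OES sees only chromium that reaches the plasma. Oxide particles that settle in the flask or are rejected by the spray chamber go uncounted, so agreement requires complete dissolution.

Chromic oxide is barely attacked by nitric acid. The traditional open digestion works because nitric acid and water boil away, leaving fuming perchloric acid near 200 °C to oxidise it to soluble Cr(VI). A closed vessel prevents that concentration step. Here the perchloric acid remains diluted about sixfold, and although 220 °C helps, 15 minutes is unlikely to finish the job. Since the marker supplies nearly all the chromium, any undissolved fraction becomes an almost equal fractional error. Even if little marker dissolved, blanks would be clean, aqueous standards would calibrate well and triplicates could agree. The only visible sign might be a trace of green sediment.

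Other influences on the signal should be smaller. At marker concentrations, spectral overlap at 267.716 nm and chromium-51 produced from iron are negligible. Residual acid could suppress emission relative to aqueous standards by roughly several percent to a tenth, which acid matching or an internal standard would correct.

ICP-OES should therefore read lower than neutron activation, probably substantially, although the size of the gap needs measuring. The activation result is the better estimate, and the low ICP values would overestimate faecal output. Recovery should be checked with marker-free faeces spiked with the same chromic oxide powder, because a soluble chromium spike would miss the loss. If recovery is poor, alkaline oxidative fusion of ashed samples is suitable, as is open digestion to perchloric fumes in a wash-down hood. Raising the perchloric proportion in sealed vessels containing organic matter risks explosion.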